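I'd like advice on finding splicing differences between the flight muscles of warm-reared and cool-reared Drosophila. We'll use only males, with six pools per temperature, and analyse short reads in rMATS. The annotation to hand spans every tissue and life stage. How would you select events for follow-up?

Sex-specific splicing is the familiar trap in flies, but using only males takes care of it.

My concern is that your software will be told about many structures that your tissue lacks. When absent and present structures have parts in common, a change in the real one can probably be credited to the other.

Neuronal and larval isoforms of muscle genes would give rMATS additional comparisons, since it derives events from annotation. This can swell the significant list with true events and with ones that don't exist, sending you after an imaginary temperature switch. For flies I can only suspect it, as the evidence is from synthetic genes.

Select on proof of both paths, because lowering P leaves some false events standing. Analyse one set of alignments with the full annotation and with the isoforms supported at either temperature. Flag calls unique to the full version, without discarding them. Then combine all the pools, require split reads across each junction of each path, and confirm your favourites by RT-PCR.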